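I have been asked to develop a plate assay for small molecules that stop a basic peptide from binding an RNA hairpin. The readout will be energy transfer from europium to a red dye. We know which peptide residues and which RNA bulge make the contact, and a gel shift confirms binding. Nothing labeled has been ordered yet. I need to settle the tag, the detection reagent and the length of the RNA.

What I need is a signal that goes away when binding is blocked. Biotin, streptavidin and full-length RNA are tempting because they are bright. For Tat-TAR, however, that brightness can be mostly nonspecific, wherever the biotin sits. This may not extend to every pair, so I will test mine.

My starting design will be N-terminal FLAG on the peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. I also need bulge-deleted RNA and arginine-substituted peptide, both labeled and unlabeled, plus unlabeled wild types.

My first plate will measure emission at 665 nm over 615 nm. Labeled mutants must read well down toward the no-peptide level, unlabeled wild types must compete, and unlabeled mutants must not. A failure sends me back to the tag or RNA length, regardless of the counts.

Only then will I titrate the partners, followed by the antibody. I want Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5, comparing uninhibited wells with competed wells, because blanks say nothing about displacement.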